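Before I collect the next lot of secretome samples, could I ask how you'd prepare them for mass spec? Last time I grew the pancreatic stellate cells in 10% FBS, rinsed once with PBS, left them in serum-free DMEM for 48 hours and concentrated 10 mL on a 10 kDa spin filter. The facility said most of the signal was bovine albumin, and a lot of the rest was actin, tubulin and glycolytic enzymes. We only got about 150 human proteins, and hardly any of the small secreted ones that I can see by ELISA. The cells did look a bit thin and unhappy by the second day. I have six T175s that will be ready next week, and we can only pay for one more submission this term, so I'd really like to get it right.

I'd wash more thoroughly, shorten the collection to about 16 hours and use a 3 kDa filter. The albumin is serum carryover, while the actin and glycolytic enzymes largely reflect leaking cells. Both mask scarce proteins, and small ones may also have passed through your filter.

Use one flask as a pilot, sampling at 8, 16 and 24 hours. Choose the longest time with low LDH release and healthy cells, aiming for at least 95% viability. Then prepare the other five as follows:

- At 70 to 80% confluence, wash gently three times with 20 mL of warm PBS containing calcium and magnesium, rinsing every inner surface.
- Incubate in serum-free medium for an hour, discard it, and add 15 mL of serum-free, phenol red-free DMEM with glutamine. Avoid supplements containing albumin.
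- Collect onto ice, spin at 300 g for 5 minutes, then spin the supernatant at 2,000 g for 15 minutes. Ask the facility which protease inhibitors they accept.
- Concentrate to about 200 µL on a prerinsed 3 kDa filter at 4°C, exchange twice into 50 mM ammonium bicarbonate, and freeze at -80°C in low-binding tubes.
- Measure protein after the exchange. Around 10 to 20 µg per sample is usually ample, so keep flasks separate if yield allows.

Before paying, run a little on a silver-stained gel beside any leftover old sample. A dominant 66 kDa band means albumin remains. Also run your ELISA on the starting medium, concentrate and flow-through to locate any losses. Keep the cells going in a spare flask so you can repeat the collection if needed, and try a stepwise serum reduction if they struggle even overnight.

Ask for an in-solution or SP3 digest, DIA acquisition if available, and a combined human and bovine search. Cytokines at pg/mL levels may still be missed in an excellent preparation, so save unconcentrated medium for ELISA or a multiplex bead assay.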